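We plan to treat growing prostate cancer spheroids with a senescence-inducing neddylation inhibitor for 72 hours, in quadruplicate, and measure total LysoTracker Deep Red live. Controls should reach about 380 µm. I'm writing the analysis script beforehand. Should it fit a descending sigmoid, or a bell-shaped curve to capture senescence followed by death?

Spontaneously dying cores are the usual worry, but those arise above about 450 µm, which you won't reach. More relevant is that treatment changes how much material contributes to your score. A number that rises for two reasons can't be assigned to just one. In synapse mapping, unconnected neurons can earn top information scores because predicting a partner's silence counts as well as predicting its firing.

Your second contributor is viable mass, which controls have in abundance. A bell fit could therefore christen low-dose noise a senescence peak, and attribute the whole decline to death.

Use the descending sigmoid. Deep Red stains the living outer layers, and its total tracks viability, with only slight brightening on arrest. Normalize to vehicle, allow a second downward step if arrest and killing separate, and measure ATP in the same wells. Expect the Deep Red and ATP EC50s to agree within about twofold; in a sensitive line they may lie below the caspase EC50, whereas a separate killing step should accompany caspase activation.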